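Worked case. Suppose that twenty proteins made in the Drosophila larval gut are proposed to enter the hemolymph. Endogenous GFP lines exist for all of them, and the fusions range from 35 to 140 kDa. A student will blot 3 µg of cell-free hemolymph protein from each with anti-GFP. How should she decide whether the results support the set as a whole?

Solution. The decision rests partly on negative results, and a negative has two possible sources: the thing is absent, or the method cannot see it. Only trying the method on known positives reveals how common the second is. Here, circulating proteins can go unseen half the time or more, probably because fusions misfold, lose their tags or sink into background. Eight bands might thus be misread as twelve mistaken proposals.

She should blot at least five proven hemolymph proteins, similarly tagged and as diverse as the candidates, under one scoring rule, with untagged and intracellular GFP controls. If k of n appear, sensitivity is k/n, and twenty true candidates should yield about 20k/n bands. At a sensitivity of 40%, eight is just what a wholly correct set predicts, although a small panel makes this rough. She should judge the set against that figure and leave each undetected protein unresolved, whatever its transcript abundance.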